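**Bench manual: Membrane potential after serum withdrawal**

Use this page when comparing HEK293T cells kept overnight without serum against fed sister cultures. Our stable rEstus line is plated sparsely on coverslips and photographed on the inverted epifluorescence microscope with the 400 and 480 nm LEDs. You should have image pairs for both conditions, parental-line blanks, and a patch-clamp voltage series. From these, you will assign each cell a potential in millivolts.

The usual habit is to circle whole cells and subtract the parental blank. That retains internal sensor, which the blank lacks and which may show only at 400 nm. Being voltage-insensitive, it makes cells seem depolarized by varying amounts.

1. Skip the opening second of illumination, because the sensor is still photoswitching.
2. **Outline just the bright 480 nm rim and copy that selection to 400 nm.** This matters most, since it leaves internal compartments out.
3. Delete poorly labeled sections and those touching 400 nm spots, whose light spills over.
4. Calculate R = (mean F480 − background480)/(mean F400 − background400). Measure background carefully, as F400 is dim.
5. Fit the clamp series with R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)], matching rims, optics and pH because each affects R.
6. Solve V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], avoiding the curve's insensitive ends.
7. To catch leftover contamination, confirm that thinner rims do not raise R and that 1 µM gramicidin gives about 0 mV.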